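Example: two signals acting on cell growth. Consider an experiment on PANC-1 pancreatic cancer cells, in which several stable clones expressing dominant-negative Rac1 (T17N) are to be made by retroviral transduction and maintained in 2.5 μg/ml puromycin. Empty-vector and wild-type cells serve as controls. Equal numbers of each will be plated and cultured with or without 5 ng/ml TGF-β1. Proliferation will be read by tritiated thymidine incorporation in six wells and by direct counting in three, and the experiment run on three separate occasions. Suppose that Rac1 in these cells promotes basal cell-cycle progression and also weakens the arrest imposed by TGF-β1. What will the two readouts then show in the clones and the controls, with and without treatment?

Removing a signal that both drives cycling and opposes TGF-β1 should lower baseline growth and strengthen the arrest. Two features of the comparison could blur that.

The clones have undergone transduction, puromycin selection and cloning, whereas wild-type cells have not. Those steps could slow growth independently of Rac1. However, the empty-vector cells share the vector and selection, and several independent clones are unlikely all to share a chance defect large enough to mimic both effects. Agreement between empty-vector and wild-type cells would show that the selection burden is small.

Equal plating also does not guarantee equal numbers at labelling. Thymidine incorporation per well reflects both cell number and DNA synthesis per cell, so slower clones lose signal on both counts. This can change the size of the difference, but should not reverse it in subconfluent cultures, and your direct counts provide the check. Because the baselines differ, compare each treated line with its own untreated value, since a smaller absolute drop can still be a larger proportional one.

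Both readouts should therefore show wild-type and empty-vector cells growing similarly and fastest without treatment, with partial inhibition by TGF-β1. The T17N clones should show lower incorporation and fewer cells even when untreated. With TGF-β1 they should give the lowest values of all and a greater percentage inhibition than the controls. Expect the effect to appear earlier and more sharply in thymidine incorporation, because counts include the cells originally plated and take time to diverge.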